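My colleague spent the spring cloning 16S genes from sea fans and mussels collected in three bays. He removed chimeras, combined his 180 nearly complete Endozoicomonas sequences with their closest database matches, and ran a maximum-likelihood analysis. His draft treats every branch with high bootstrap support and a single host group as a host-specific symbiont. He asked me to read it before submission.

My review asked for two changes. First, he must establish that his branches separate organisms. Endozoicomonas genomes can contain divergent 16S paralogs, so his sea fan and mussel libraries might simply have caught different copies. Neither chimera removal nor bootstrapping detects this. He should align his data with individual copies from complete genomes, identify recurring within-strain differences, and type every sequence, database matches included. He should drop unclear assignments and retain the type with the best reference coverage. Something like a third may be excluded, which warrants a tally by host and a separate analysis of any large remainder.

Second, he should realign with Hahella and Zooshikella, rerun likelihood, and add parsimony and Bayesian trees. Disagreement can involve around two-thirds of splits even within one type, so the manuscript should discuss only strict-consensus clades and limit its claims to broad host groups.

I cannot tell how wrong the original tree is. Coloring it by type and host, with the genomic copies included, would expose divisions that cut through a single strain.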